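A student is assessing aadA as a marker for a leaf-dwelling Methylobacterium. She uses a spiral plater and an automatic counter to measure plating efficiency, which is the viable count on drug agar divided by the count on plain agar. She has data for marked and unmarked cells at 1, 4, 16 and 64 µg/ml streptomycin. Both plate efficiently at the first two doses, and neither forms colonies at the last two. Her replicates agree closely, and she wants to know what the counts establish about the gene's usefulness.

Begin with how a count arises. A cell forms a colony when the active drug reaching its target stays low enough for repeated division. That level depends on uptake, drug stability, growth conditions and the rate at which the resistance protein deals with that particular compound. Every inhibition threshold therefore belongs to a combination of strain, drug and medium.

For drug d and medium m, let L(d,m) be the lowest dose that fully inhibits the control, and let U(d,m) be the highest that supports marked cells. A dose c is selective when

L(d,m) ≤ c ≤ U(d,m).

Below this interval both strains grow, and above it neither does. If successive doses differ by a factor r, the series can skip any window with U/L smaller than r. Here r is 4, whereas a usable window can have U/L below 2. Replication cannot close that gap.

More importantly, changing d or m can move both bounds. Even an empty interval on streptomycin agar leaves open spectinomycin, which AadA also modifies, and either drug in broth. The procedure follows from this.

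1. Express aadA from a strong promoter, and maintain the plasmid through a proven second marker, so that poor expression or plasmid loss is unlikely to depress U.
2. Vary d by titrating streptomycin and spectinomycin separately against both strains.
3. Reduce r by using 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, going higher if the control persists.
4. Read off L and U. If both strains vanish at one step, subdivide the preceding interval.
5. Vary m by repeating the titrations in broth.
6. Since dense inocula can inflate U, confirm the window with fresh transformants, a no-DNA control and a check for the plasmid.
7. Report each combination separately, labelling those still untested. If all fail, try another gene against the same drugs.

This argument cannot predict that a window exists. It shows that her counts exclude only four doses of one drug on agar.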